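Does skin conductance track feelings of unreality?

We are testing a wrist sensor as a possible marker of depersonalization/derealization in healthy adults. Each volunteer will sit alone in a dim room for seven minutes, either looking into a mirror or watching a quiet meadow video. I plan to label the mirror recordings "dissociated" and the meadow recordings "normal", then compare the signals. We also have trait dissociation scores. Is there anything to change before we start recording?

Replace the meadow with a neutral factual article, read in the same room and light for the same time. Passively watching scenery alone in dim light can itself make average and high dissociators feel unreal. Some of your "normal" recordings would therefore come from dissociated people, making a useful sensor look poor. Reading seems to cause much less detachment, although it can still increase absorption, so rate those separately. The evidence is limited, so confirm with before-and-after ratings that your readers' unreality stays flat at low, average and high trait levels.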